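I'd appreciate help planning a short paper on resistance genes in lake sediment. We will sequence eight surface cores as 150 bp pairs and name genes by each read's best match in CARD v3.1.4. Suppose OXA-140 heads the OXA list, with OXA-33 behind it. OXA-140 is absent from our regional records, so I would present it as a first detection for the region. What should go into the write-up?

Establish the allele before drafting that claim. In this release, OXA-140 and OXA-33 are shortened copies of OXA-4, and they dominate the hits from reads that assemble into OXA-4. Any read lying within either matches OXA-4 equally well.

Align your leading references against the OXA-1 family, noting their lengths and which full-length alleles contain them. One reasonable way to get a name is then to assemble each core and compare the complete gene with the references, checking coverage and runners-up.

If assembly fails, simply relabelling the hits as OXA-4 could also be wrong. Simulate 150 bp pairs separately from OXA-4 and each close relative, including OXA-1 and OXA-31, and process them like your samples. If only OXA-4 produces the shortened labels, try merging them into it as a candidate, counting each read once and stating which labels you combined.

Drop the OXA-140 headline. Write up whichever allele a complete gene or reads over its distinguishing positions support, and otherwise report the OXA-1 family with any candidate that passed.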